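PCR serogrouping is meant to classify Listeria isolates quickly, and the result IIb is usually taken to indicate lineage I. However, some lineage III strains, found for instance in fruit packinghouses, possess the same marker gene. They are misfiled until a sequence-based family tree places them.

The reporter mpeg1:mCherry is meant to identify macrophages in zebrafish, but at tail wounds it also lights up some neutrophils. A drug that holds back only neutrophils can therefore appear to reduce macrophage recruitment. In each case, a category defined by one trait absorbs outsiders that happen to have it.

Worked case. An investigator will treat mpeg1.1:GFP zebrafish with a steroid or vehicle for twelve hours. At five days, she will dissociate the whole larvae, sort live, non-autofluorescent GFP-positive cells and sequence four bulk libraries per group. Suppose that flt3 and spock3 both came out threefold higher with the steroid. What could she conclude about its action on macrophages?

Her sample also has a single entry requirement, so its average can shift whenever the mix of qualifying cells does. Dendritic-like cells, which express flt3 and spock3, qualify just as the lineage III strains do. If they alone supplied these transcripts, a rise from 3% to 9% of the RNA would produce her result with macrophage expression unchanged.

She could therefore claim an increase only among mpeg1.1-positive cells. Even in five-day larvae, dendritic-like cells, metaphocytes, NK-like cells and neutrophils express mpeg1.1, and GFP and autofluorescence gates keep them all. A claim about macrophages needs separate proof of identity. She should sequence single cells from both groups, compare the proportions of each type, and test the two genes using only macrophage counts, summed within each biological replicate.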